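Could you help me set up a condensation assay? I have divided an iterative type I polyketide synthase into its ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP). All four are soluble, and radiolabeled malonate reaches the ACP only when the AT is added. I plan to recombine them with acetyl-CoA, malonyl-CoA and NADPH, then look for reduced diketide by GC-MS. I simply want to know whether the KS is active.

Add a fifth protein to your order: *E. coli* holo-ACP. Run it in place of your carrier in parallel tubes on the first day. Your label demonstrates transfer by the AT, but a detached ACP can pass that test and still yield nothing with a healthy KS. A naturally independent carrier sometimes works where new boundaries and longer incubations fail. Support for this is narrow, and many excised carriers work well, but checking is cheap.

Match the holo concentrations by mass spectrometry, and confirm that both carriers load and the KS is primed. Use 100 µM carrier, 5 µM of each enzyme, 50 µM of each acyl-CoA and 4 mM NADPH for three hours at room temperature. Hydrolyze with base, acidify, extract and silylate, then identify 3-hydroxybutyrate against a standard. Include no-KS and catalytic cysteine mutant controls.

KS-dependent product with either carrier answers your question. If both give nothing, test the KR on each acetoacetyl-ACP and try the undivided synthase, since the KS fragment could be the problem.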